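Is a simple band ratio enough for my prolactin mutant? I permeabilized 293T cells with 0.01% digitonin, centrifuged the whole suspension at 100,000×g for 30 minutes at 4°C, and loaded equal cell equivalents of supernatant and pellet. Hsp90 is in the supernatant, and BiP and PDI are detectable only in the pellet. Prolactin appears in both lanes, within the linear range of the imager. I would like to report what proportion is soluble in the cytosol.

Yes, the ratio is appropriate. Subtract the background from each band and calculate supernatant / (supernatant + pellet). Your lanes already represent equal numbers of cells, so they need no further scaling. Repeat this on independent cultures and report the spread.

This reading goes wrong when the supernatant comes from a spin of only about 16,000×g. Small carriers moving between the ER and Golgi then stay suspended, and their contents get counted as cytosolic even when BiP and PDI look clean. That signal is only an upper bound on the free protein extracted.

You centrifuged at 100,000×g for 30 minutes, which sediments those carriers along with the ER. They are already in your denominator, and another spin is unnecessary. Your markers also show that cytosol was released without detectable ER rupture.

Call the result the soluble cytosolic fraction, since aggregates and protein attached to membrane surfaces can sediment too. If you later want to claim retrotranslocation, show that this prolactin first entered the ER, for example through signal peptide cleavage.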